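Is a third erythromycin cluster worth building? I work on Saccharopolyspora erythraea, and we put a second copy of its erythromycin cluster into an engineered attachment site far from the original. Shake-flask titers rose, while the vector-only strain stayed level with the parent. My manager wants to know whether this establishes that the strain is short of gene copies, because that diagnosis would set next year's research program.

Delete the native cluster and test a single copy at your attachment site before making that diagnosis. Your addition changed both number and location, which a vector control cannot separate. One moved copy may match two, or give no gain.

Ferment several verified clones beside your existing strains. If they match the vector control while two copies yield more, dosage is supported. If they match the two-copy strain, moving the cluster suffices. Intermediate titers suggest both contribute. The evidence comes from Streptomyces and is limited and mixed, so check it in your organism.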